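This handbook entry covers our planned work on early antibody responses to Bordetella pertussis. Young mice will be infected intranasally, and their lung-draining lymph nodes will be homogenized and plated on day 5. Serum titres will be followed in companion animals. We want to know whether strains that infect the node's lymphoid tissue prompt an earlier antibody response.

1. Collect matched day 5 nodes for plating and sectioning. Some strains with active pertussis toxin yield a hundred colonies or more per mouse while appearing only on or outside the capsule.
2. Stain bacteria, B cells and T cells, then count bacteria by compartment across whole sections, because plates show viability without location.
3. Image several depths, since sparse bacteria are easily missed. Add sections if colonies per node times the volume fraction imaged predicts only one or two sightings.
4. When comparing titres, classify strains as entering only if intact bacteria appear in B-cell or T-cell zones.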